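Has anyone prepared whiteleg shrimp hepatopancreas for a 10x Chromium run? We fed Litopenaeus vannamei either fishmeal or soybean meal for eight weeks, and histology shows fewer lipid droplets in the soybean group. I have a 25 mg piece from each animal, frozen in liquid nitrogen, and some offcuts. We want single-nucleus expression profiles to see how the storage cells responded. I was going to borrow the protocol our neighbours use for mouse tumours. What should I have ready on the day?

A quick run with a borrowed protocol could give you very few intact nuclei, which is easily misread as incomplete lysis. The likelier explanation would be that you had destroyed them. In this organ, freezing followed by thawing in buffer is enough to set nuclei free. A typical tumour recipe then bathes them in about 0.03% Tween-20 for up to ten minutes, which can ruin them. Adding RNase or protease inhibitors is unlikely to rescue that damage.

Leave out the Tween and skip any lysis wait. Have a stock ready with 146 mM NaCl, 10 mM Tris-HCl (pH 7.5), 1 mM CaCl₂ and 21 mM MgCl₂. Your mincing solution is 2 mL of that plus 1.86 mL nuclease-free water and 20 µL of 2% BSA. Your wash is half-strength stock with 40 U/mL RNase inhibitor.

Keep each piece on dry ice until you drop it into 1 mL of ice-cold mincing solution. Snip it with spring scissors for 60 seconds, then pipette up and down for 30 seconds each with a P1000 and a P200, in that order. Run it straight through a 40 µm strainer and then a 20 µm strainer to keep debris out of the chip. Chase it from the well through both strainers with 1 mL of mincing solution, top up with 3 mL of wash, and centrifuge at 4°C for five minutes at 500 g. Your 25 mg pieces each need 500 µL of wash for resuspension, at 20 µL per milligram.

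The evidence here is only qualitative, and these settings are simply workable ones, so stain a preparation from an offcut first. You want smooth, separate nuclei against a fairly clean background. Torn or blistered ones mean you should ease off, and swollen ones are a reason to test full-strength salts alongside. Only nuclei visibly stuck in cells or tissue warrant extra mincing.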